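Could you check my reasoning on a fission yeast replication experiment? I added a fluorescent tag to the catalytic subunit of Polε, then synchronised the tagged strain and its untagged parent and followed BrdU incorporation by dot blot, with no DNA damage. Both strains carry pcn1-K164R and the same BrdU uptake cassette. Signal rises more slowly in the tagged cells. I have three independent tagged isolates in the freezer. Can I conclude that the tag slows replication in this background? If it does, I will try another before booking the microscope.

A BrdU curve rises as cells enter S phase and copy their DNA, so a slower rise reflects later or less synchronous entry, or slower synthesis. Comparing matched strains shows the total effect of whatever differs between them.

That causes trouble when the difference is K164R itself and the result is credited to lost PCNA modification. The allele appears to weaken PCNA directly: deleting the ubiquitin ligase Rad18 does not reproduce its bulk slowdown, and deleting Rad18 or the SUMO ligase Pli1 does not reproduce its reduction in DNA-bound Polε. Losing ubiquitylation has subtler effects, namely delayed late regions, less loaded PCNA and more single-stranded gaps.

Both of your strains carry K164R, however. They differ only in the tag, so your direct comparison is right and needs no ligase deletions.

1. Grow the parent and all three isolates in the same medium at the same temperature, and synchronise them together.
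2. Add equal BrdU and sample until every signal has levelled off. Confirm completion by DNA content.
3. Blot equal amounts of denatured DNA, staying within the linear range of detection, and subtract background.
4. Divide each signal by that culture's fully replicated signal to obtain the fraction replicated.
5. Record the onset of incorporation separately from the time taken to go from 0.25 to 0.75, and check that synchrony is comparable.
6. Repeat on separate days, and compare that interval between parent and isolates, treating cultures as the replicates.

If the isolates consistently take longer, report that the tag slows replication in the pcn1-K164R background, and try another tag. If only one does, suspect a second mutation.

Findings on K164R itself vary between laboratories, so run a wild-type culture alongside before describing the parent as slow. Your decision about the tag does not depend on that.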